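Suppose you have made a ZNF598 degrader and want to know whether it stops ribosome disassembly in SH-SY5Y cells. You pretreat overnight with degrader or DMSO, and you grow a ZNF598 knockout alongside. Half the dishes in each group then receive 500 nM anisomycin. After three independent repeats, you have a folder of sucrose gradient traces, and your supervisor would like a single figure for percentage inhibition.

Which peaks should answer that? Many of you will pick halfmers, since splitting can strand a 40S subunit on the message. But anisomycin raises halfmers even in knockout cells, so counting them can make a perfect degrader look mediocre. Report them on the side.

What losing ZNF598 does is keep polysomes higher and both 60S and 80S lower under stress. Measure all three as shares of total ribosomal absorbance, excluding halfmer shoulders consistently. Take Δ as the share with anisomycin minus the share without it. For each, inhibition is 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout). Average those whose controls separate well beyond noise, and let your independent repeats supply the uncertainty.

Before believing the answer, check that the degrader leaves unstressed profiles alone, because reduced ribosome loading can imitate inhibition. Give it to the knockout as well, where its effect should vanish. And tell your supervisor that this score rests on gene deletion in one cell line. For acute degradation it still needs validating, beginning with whether your three estimates agree.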